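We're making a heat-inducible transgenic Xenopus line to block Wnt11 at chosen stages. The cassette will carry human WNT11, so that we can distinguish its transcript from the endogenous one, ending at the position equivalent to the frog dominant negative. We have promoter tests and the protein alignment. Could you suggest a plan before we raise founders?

Compare endpoints before committing to a line. The aligned human cut, at 283, inhibits weakly despite retaining the conserved cysteine. Stopping at 271 works better, whereas that shortening impairs frog Wnt11b. Few endpoints have been tested, so add neighbors, all without tails.

Inject matched mRNA doses dorsally, alongside full-length ligand and the frog inhibitor. Pick a construct giving plentiful protein on a loading-normalized, shared-epitope blot and frequent loss of pitx2c. Bilateral expression instead suggests excess activity. Then retest it from your inducible cassette, because lower expression may weaken inhibition.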